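# Making endothelial progenitors with inducible ETV2

In nearly confluent human pluripotent cells with many copies of doxycycline-inducible ETV2, three days of induction in plain DMEM/F12 gives over 95% CD31+CD144+ cells without sorting. Two common richer media give lower purity. In a high-copy induced pluripotent clone, expect about 80% in mTeSR and only about 30% in LaSR, which is Advanced DMEM/F12 with GlutaMAX and ascorbate.

Adding insulin to plain DMEM/F12 lowers purity. Although often called basal, Advanced DMEM/F12 contains insulin and is not a substitute. ITS and standard B-27 contain it too, so leave them out during induction as a precaution. How much of the gap between media is due to insulin is unknown, since both mTeSR and LaSR contain it.

Cell numbers fall in plain medium, so plan to expand afterwards. Whether this medium improves conversion or starves out unconverted cells is not established. If it starves them out, higher purity may not mean more endothelial cells, and a poorly converting clone could lose most of its cells.

These conditions work in high-copy induced pluripotent and embryonic clones, with roughly 30–50 copies. They are not established for low-copy clones, ETV2 mRNA or protocols that induce mesoderm first. Keep an existing medium that works for those cases until you have compared it, and keep using mTeSR for maintenance and seeding.

- **To induce,** seed 1–3 million single cells per well of a six-well plate (about 100,000–300,000/cm²) on Matrigel in mTeSR with 10 µM Y-27632. After 24 hours, when nearly confluent, rinse and switch to plain DMEM/F12 with 1 µg/mL doxycycline, without serum or growth factors. Feed daily and harvest with Accutase after 72 hours.
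- **To get more cells,** replate at about 30,000/cm² on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, which gives better purity and yield than EGM2. B-27 is fine at this stage. Feed the next day. After two days of expansion, expect about 99% purity and roughly four cells per starting stem cell.

For a new clone, compare plain DMEM/F12 with your usual medium, counting live CD31+CD144+ cells on day three. Adopt plain medium if purity approaches 95%, adding wells and expanding if cells are few. Otherwise, keep your usual medium if it does better. If both do poorly, check confluence, ETV2 induction and copy number.

If you cannot run the comparison, choose a high-copy clone, seed 2 million cells per well, induce in plain DMEM/F12 and expand afterwards.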